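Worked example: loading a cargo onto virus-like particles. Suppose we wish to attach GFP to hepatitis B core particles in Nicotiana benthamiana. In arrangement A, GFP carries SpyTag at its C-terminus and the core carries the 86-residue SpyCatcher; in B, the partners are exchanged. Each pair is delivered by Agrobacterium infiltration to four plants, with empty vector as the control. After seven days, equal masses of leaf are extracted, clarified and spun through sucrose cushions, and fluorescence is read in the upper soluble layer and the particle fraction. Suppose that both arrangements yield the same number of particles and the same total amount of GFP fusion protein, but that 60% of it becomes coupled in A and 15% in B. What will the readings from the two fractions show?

Your readings will follow the amount of GFP in each fraction as long as it is equally bright in both arrangements. A fusion that impaired folding would upset that, particularly with the larger SpyCatcher partner. However, GFP folds as a self-contained barrel and generally tolerates terminal fusions, and the coupling reaction doesn't involve its chromophore. Brightness would have to differ about fourfold to erase the difference between the particle fractions, which is unlikely. Similar summed fluorescence in A and B would confirm this, since the total amount of fusion protein is equal.

The other consideration is whether the cushion separates bound from free GFP. The particles are megadalton assemblies, while either free fusion is only about 30–40 kDa and sediments far more slowly. The covalent link will survive the spin. A little carryover or particle loss could shift the ratios, but would hardly conceal a difference between 60% and 15%.

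After subtracting the empty-vector background for each fraction and allowing for fraction volumes, you should find about 60% of the fluorescence with the particles and 40% in the upper layer for A, against 15% and 85% for B. A's particle fraction will therefore be about four times as bright as B's, while B's upper layer will be a little over twice as bright as A's. The totals should be similar. Because particle numbers are equal, A carries about four times as much GFP per particle on average.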